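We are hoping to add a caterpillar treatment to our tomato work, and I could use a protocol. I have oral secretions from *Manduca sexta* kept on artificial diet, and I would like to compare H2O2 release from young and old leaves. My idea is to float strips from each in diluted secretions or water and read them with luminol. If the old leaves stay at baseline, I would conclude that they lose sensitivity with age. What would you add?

I would add a test with no tomato in it. In the rice system, crude secretions from rice-fed *Mythimna loreyi* reduce the light from luminol at dilutions as great as 1:500. Strips that stay at baseline may thus still be making peroxide, and a water control, which never meets the secretions, can't tell you. Whether *Manduca* on artificial diet does likewise is not established.

Spike water with 2 µM H2O2, with and without your secretions at the strength you intend to use. After five minutes, read both with luminol. A weaker signal with secretions means that they interfere, and baseline readings from old leaves would not demonstrate lost sensitivity.

In that event, the rice protocol is worth trying. Dialyze at a 3.5 kDa cut-off, retain the large molecules, and repeat the spike test with them at 1:100. Apply that final dilution to strips rested in sterile water, with water controls for both ages. Measure before treatment and at hours one, three and five. If the first spike test shows no loss of light, go ahead with crude secretions.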